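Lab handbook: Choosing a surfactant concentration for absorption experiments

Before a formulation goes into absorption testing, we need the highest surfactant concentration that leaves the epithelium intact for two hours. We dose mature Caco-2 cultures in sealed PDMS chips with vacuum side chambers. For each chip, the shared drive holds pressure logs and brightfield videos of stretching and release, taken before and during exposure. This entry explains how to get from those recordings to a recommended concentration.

1. Score recoil time. PDMS dominates stiffness, so stretch amplitude can make a damaging dose look harmless. Mature tissue can nevertheless lengthen recoil by roughly half, probably through damping.
2. Confirm that steady strain is proportional to pressure, because the fit assumes linearity.
3. Use abrupt releases from a steady 10% stretch, filmed for at least five seconds at ten or more frames per second, to capture the whole decay.
4. Convert landmark spacing to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c). Exclude any instantaneous jump, since the retardation time τ_c describes only the gradual return. Inspect the residuals.
5. Finally, trypsinize for about an hour, confirm cell removal and repeat with identical pneumatics. This baseline is essential because PDMS and tubing contribute their own delay.
6. Recommend the highest concentration whose τ_c holds as steady as that of untreated controls, within release and chip scatter. A fall toward baseline suggests damage.
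7. Verify the choice by imaging junctions in companion chips, and check that untreated and stripped chips differ. Labs have had mixed results with this readout.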